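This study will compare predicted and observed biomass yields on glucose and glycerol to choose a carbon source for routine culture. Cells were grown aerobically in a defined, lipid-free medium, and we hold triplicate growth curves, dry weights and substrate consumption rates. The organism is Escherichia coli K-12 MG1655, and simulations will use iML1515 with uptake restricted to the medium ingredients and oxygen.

A lipid-free medium calls for a network repair when the model is Recon3D 3.01, whose phospholipids depend on generic Rtotal acyl groups that it cannot make. Our model is iML1515, which builds phospholipids from explicit acyl chains supplied by its own fatty acid synthesis pathway. That gap is absent, so we will run standard flux balance analysis on the network as distributed.

For each condition, we will allow the mineral salts, required trace elements and oxygen, and leave secretion bounds at their defaults. The uptake limit for the relevant carbon source will be its measured rate in mmol per gram dry weight per hour. Glucose uptake will be set to zero in the glycerol condition.

We will maximise the core biomass reaction and divide growth rate by substrate uptake to obtain yield. Yields will be expressed per mole of carbon, since glucose has six carbons and glycerol has three. Each prediction will be reported beside the mean and range of the measured yields, and the measurements will decide the choice if the rankings disagree.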